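Two bands on a gel ordinarily assign a Listeria isolate to the group containing serotype 1/2b. Certain 4b and 1/2a strains, having lost or acquired marker genes, give the identical pair. Only other evidence, such as serology, reveals the misfiling.

In C. elegans, the glt-3 promoter is used to restore genes to the excretory cell, but it is active in other embryonic tissues too. A rescue may thus be attributed to the wrong place. Each marker covers more than its name implies.

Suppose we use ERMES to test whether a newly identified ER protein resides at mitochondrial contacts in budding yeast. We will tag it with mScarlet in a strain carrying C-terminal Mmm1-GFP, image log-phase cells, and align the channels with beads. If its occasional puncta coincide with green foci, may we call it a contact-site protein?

This assignment hangs on a single reference marker, and inherits every other structure that the marker labels. The green focus is the gel pattern, accepted as an identity. The new protein is the rescuing gene, placed wherever the marker is believed to be. If both proteins gathered elsewhere in the ER, perfect overlap would yield a false address.

Such sites exist for tagged Mmm1. Around a quarter of cells contain foci separate from mitochondria and other ERMES subunits, though growth and average counts appear normal. What they are is unknown. Use endogenous Mdm34-GFP or Mdm12-GFP as the reference, with a blue matrix marker, and assign the protein to contacts only where the shared puncta border mitochondria in individual slices.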